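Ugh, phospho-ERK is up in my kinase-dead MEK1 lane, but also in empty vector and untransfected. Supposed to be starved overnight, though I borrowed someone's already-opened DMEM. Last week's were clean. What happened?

My bet is that the borrowed DMEM already had serum in it. With untransfected cells up too, the construct and transfection aren't the cause, and the bottle is what changed.

- Serum or another supplement is likeliest. Ask the owner what went in, then repeat with fresh DMEM, rinsing twice with warm PBS before starving for 16 hours.
- Harvest handling comes next, since a medium change or time on the bench can activate ERK within minutes. Put plates straight on ice, rinse with cold PBS, and lyse immediately with phosphatase inhibitors.
- The blot may just look stronger because of loading or exposure. Rerun last week's lysate beside this week's and normalize to total ERK.

The quickest test is three untransfected wells at last week's density, left overnight in borrowed DMEM, fresh DMEM or 10% serum. Add a fourth, starved and then given 50 ng/mL EGF for five minutes, as a positive control. If only the fresh medium gives a low baseline, it's the bottle. If both stay high, thaw fresh cells and test for mycoplasma.

Don't read anything into the kinase-dead lane from this run, as it needn't suppress endogenous MEK. Keep your own labeled aliquots of serum-free medium for the repeat.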